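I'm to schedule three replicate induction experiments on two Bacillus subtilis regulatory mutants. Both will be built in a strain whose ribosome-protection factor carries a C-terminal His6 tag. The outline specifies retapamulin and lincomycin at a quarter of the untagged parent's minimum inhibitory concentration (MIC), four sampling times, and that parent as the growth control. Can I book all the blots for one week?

The whole calendar assumes that an altered protein works like the original. Extra material on a protein can change its contacts, and so distort the apparent effect of any mutation added later. In fission yeast, tagging a wall-building enzyme partly hides the division defect caused by losing an anchoring protein.

My bias should run the other way, since this tag is known to cost resistance, perhaps because that end meets the ribosome. The doses could stop growth, and I'd blame the mutations for it.

A quick tiamulin check wouldn't help, because that MIC can stay normal while retapamulin's drops about eightfold. So the first booking is for parent, tagged and knockout MICs on both of my drugs, in twofold steps from the knockout's MIC to twice the parent's. If the tagged strain keeps clear protection, I'll pilot doses from its MICs by growth curve and blot. Only then will I book the replicates, with the tagged strain as the control.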